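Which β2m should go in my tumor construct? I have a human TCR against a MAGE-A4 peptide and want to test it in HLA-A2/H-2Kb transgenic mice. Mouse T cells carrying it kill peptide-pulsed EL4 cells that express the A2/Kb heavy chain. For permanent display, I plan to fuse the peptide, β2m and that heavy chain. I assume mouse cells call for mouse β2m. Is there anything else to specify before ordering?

The usual choice is mouse β2m with Y84A or a Y84C disulfide trap, but in this chimera either can leave a proven TCR completely unresponsive.

Instead, join the human β2m leader, your epitope, a cysteine-free 15-residue glycine-serine linker, mature **human β2m**, a 20-residue glycine-serine linker and membrane-anchored A2/Kb with **native Y84 and H74L** (mature numbering).

The evidence is narrow, and which change restores recognition is unknown. Before implanting anything, check killing and cytokine release against your construct and a matched one carrying an irrelevant epitope.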